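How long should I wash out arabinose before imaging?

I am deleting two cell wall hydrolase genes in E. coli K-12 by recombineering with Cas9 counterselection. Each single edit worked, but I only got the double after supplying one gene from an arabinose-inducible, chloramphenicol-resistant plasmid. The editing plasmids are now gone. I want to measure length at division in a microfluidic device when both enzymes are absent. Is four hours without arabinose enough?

Best answer: Strains like yours arise whenever an edit is hard to recover. Lethality is one cause, but inefficient recombination or a modest disadvantage during selection can also hide a viable mutant. Your finished strain may live without the plasmid, so try curing it before timing any washout. Leaky expression could keep cell lengths close to those of the single mutant, while chloramphenicol and plasmid burden could move them either way.

1. Freeze the strain you have.
2. Grow several independent cultures in LB with no chloramphenicol or arabinose. Dilute 1:1,000 daily, about ten generations, for several days. Treat wild type carrying the same plasmid likewise.
3. Plate for single colonies each day, replica plate with and without chloramphenicol, and save the earliest sensitive clones.
4. Check both deletions and plasmid loss by PCR, including primers within the supplied gene.
5. Sequence the genomes of the parent, your current strain and the cured clones. A mutation picked up during editing will be in every clone, so matching behavior among them cannot rule one out.
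6. If another gene is mutated, supply an intact copy to the cured strain, confirm expression and measure growth. Poorer growth suggests suppression, while unchanged growth argues against a loss-of-function suppressor. Also disrupt that gene alone in the parent and measure cell length. Report the complete genotype.
7. Image the verified double beside plasmid-free wild type and both singles, with no antibiotic or arabinose, and record growth rate along with length.

Return to the washout if the double holds on to a plasmid that the control readily loses, or if cured cells are very sick or rely on suppressors. Then measure the remaining enzyme and call the cells depleted. Support for this route is narrow and includes no direct comparison with depletion, so let the passages tell you whether your pair is dispensable.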